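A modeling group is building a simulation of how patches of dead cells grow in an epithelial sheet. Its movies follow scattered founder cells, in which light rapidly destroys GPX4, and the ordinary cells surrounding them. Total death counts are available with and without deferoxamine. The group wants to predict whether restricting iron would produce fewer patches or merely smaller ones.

These counts arise from initiation followed by spread. With founder fraction f, total death is D = fT + (1 − f)N, where T and N are the fractions of founders and neighbors dying.

Poorly permeable deferoxamine can lower N while leaving T unchanged, despite hours of preincubation. Your model would then make initiation iron-independent.

Patch number depends on T, so measure it separately in founders identified beforehand, keeping membrane-permeable 2,2′-bipyridyl (100 µM) present from before illumination. A fall relative to vehicle predicts fewer patches. Reports are mixed, so compare both chelators before fitting.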